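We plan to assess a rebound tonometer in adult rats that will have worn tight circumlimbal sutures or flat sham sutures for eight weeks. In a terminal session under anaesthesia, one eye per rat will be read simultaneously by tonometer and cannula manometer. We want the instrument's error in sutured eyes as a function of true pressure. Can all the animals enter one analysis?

Anaesthesia alters eye pressure, but simultaneous readings mean that both instruments face the same value. More interesting is the long-retained sham, since a control that acts like the treatment erodes any difference between groups. Artificial saliva does this in oral cell cultures, provoking inflammatory signals that can mask those from the product it carries.

Flat sutures can indeed make rats hypertensive within three to five weeks, despite normal early readings. That is why experiments needing normotensive shams require visibly loose loops and weekly pressures.

For that to bias a result, however, the sham must serve as the baseline. Your reference is each eye's own manometer reading. A sham that has drifted to 22 mmHg simply supplies a valid point at 22 mmHg. Keep the surgery as planned, include both groups, and plot tonometer error against manometer pressure, reporting the bias and scatter across that range.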